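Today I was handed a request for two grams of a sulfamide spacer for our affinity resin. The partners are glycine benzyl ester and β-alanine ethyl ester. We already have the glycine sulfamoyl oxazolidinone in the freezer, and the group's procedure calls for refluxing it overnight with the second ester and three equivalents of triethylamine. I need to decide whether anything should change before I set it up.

Long heating with excess base would worry me if either ester had an acidic hydrogen at a stereocentre, since that centre could invert, and two such partners could give diastereomers. But glycine and β-alanine have no stereocentres, and neither does this product. Removing an α-proton and putting it back returns the same molecule, so switching to a cold sulfamoyl chloride coupling would protect nothing. I will use the oxazolidinone from the freezer, run the reflux as written, and confirm identity and purity by routine NMR and LC-MS.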